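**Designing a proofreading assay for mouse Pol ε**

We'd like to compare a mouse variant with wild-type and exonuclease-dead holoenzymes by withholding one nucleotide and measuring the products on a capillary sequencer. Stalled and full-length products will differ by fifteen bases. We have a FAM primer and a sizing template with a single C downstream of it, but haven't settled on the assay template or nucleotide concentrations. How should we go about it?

**Best answer**

Peak overlap is the common worry, but products fifteen bases apart are easily resolved on a capillary.

Think instead about how narrowly any one template samples the enzyme's mistakes. An editing step need not be equally effective against them all, and its loss shows up only among those it normally intercepts.

Reusing the sizing template would confine you to mistakes opposite C. With dGTP absent and the others at 200 µM, wild-type human Pol ε can traverse C about as efficiently as the exonuclease-dead version. It mostly incorporates A, possibly because that mispair gets past the editor. Not all labs agree, and extending this to mouse is a suspicion that needs testing. If mouse does the same, your traces could look alike even for a variant with no proofreading, and you would underestimate its defect.

Order three more templates, carrying a single A, G or T, and withhold the complementary nucleotide for each. Equalise polymerase activities with a complete mix, then use a several-hundredfold DNA excess and 200 µM of each remaining dNTP. Avoid starting at a physiological 5–35 µM, where the human controls can become indistinguishable at every base. Run your two controls on all four templates, sampling each minute for four minutes at 37 °C. That will settle how C behaves, and you can assay the variant on the A, G or T templates that give a clear gap.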